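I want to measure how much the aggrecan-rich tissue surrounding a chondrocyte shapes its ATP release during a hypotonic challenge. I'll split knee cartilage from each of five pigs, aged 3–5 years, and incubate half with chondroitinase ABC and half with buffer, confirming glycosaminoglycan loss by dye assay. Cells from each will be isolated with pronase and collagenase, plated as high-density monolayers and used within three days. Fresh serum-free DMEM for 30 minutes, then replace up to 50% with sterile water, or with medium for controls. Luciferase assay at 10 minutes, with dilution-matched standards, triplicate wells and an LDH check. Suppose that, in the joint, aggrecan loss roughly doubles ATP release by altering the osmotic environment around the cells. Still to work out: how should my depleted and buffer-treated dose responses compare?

The tempting prediction is that the depleted group will release about twice as much ATP, as it would in the joint. That requires the two groups to have different surroundings when the water is added.

Does the monolayer matter? Flattening might change the size of the response, but both groups share that, and plated chondrocytes can still swell and release ATP. What matters is how the cells get there. Pronase and collagenase remove the matrix from both groups, including the aggrecan that I preserved in the buffer arm. Its osmotic effect depends on concentrated fixed charges being present around the cell. Three days in monolayer will rebuild very little of that, and to a similar extent in each group. The dye assay will confirm a difference in tissue that I then digest away.

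Cells might retain some memory of the pretreatment, but that would be a separate effect from the immediate osmotic one proposed.

I should therefore expect the two dose responses to largely overlap, with ATP rising as dilution increases and no twofold separation. That result would say nothing against a role for aggrecan in the joint. To test it, I need to challenge matched chondroitinase-treated and buffer-treated cartilage slices with the cells still in place, keeping the LDH check and normalising to DNA. I should also measure recovery of added ATP, since depletion may change how readily it escapes the tissue.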